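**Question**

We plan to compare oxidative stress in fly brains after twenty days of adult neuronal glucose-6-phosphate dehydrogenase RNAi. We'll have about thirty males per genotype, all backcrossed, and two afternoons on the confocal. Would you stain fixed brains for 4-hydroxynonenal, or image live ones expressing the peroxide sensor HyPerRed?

**Best answer**

One option asks chronically perturbed cells to supply their own measuring device. Whenever a treatment undermines that supply, the signal drops for reasons unrelated to the question. The nuclear import blocker importazole, for example, can lower a plasmid-encoded protein's overall abundance, possibly by hindering its expression, and so exaggerate the import defect.

Your RNAi could similarly cost you working HyPerRed, making stressed brains look protected. Though the evidence is limited and the mechanism unsettled, weeks of redox disruption can leave such sensors entirely dark when controls have only faded.

So stain, dividing 4-hydroxynonenal by N-cadherin in one defined region as your measure of damage. If you add live imaging, start near day five. At each age, require every genotype to exceed sensorless background and respond to peroxide, trying 600 µM first. Record dark brains as unmeasurable.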